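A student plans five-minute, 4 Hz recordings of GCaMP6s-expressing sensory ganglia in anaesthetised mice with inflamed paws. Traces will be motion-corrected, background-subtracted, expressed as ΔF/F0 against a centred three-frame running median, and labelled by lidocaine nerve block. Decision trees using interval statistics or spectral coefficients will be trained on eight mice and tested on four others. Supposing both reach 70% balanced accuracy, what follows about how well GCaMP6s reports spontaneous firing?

The step I'd look at hardest is the baseline. Ordinarily ΔF/F0 just rescales a trace and loses little, but that requires F0 to change much more slowly than the signal. Your three-frame window covers 0.75 seconds, whereas a GCaMP6s transient takes a second or more to decay.

Whenever three consecutive values rise or fall steadily, their median is the middle frame itself, so ΔF/F0 is exactly zero. That erases the rise and decay of each clear transient, along with the sustained elevation from tonic firing. What survives is mostly frame-to-frame noise, residual movement and the tips of peaks. Both classifiers receive those same stripped traces, so their agreement doesn't reveal a limit of the indicator. Their 70% could come from peak remnants or from changes in relative noise after lidocaine.

The result therefore says very little about how well GCaMP6s reports spontaneous firing, and probably understates it. Have the student recompute F0 from a low percentile over a minute or so or, to preserve tonic activity, from each cell's fluorescence during the block, taking care that this normalisation doesn't itself reveal the labels. Then overlay the results on the background-subtracted raw traces to confirm that transients survive, and retrain with the same split of mice.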